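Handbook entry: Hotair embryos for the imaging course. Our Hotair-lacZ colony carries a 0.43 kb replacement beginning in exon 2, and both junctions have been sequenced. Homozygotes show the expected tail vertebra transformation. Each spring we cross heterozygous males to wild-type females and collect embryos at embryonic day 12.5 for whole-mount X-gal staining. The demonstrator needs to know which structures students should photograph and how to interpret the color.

1. Check where the replacement starts, because a lncRNA allele replaced from exon 1 can give the knockout phenotype without reporting expression, as the near-complete Hotair deletion does. Ours keeps exon 1 and the first intron and is the design that reports faithfully, so proceed normally.
2. Stain heterozygotes for up to 24 hours with wild-type littermates and a proven lacZ line, which reveal background and reagent problems, respectively.
3. Photograph the tail bud and genital tubercle, where the RNA is normally found, and read specific blue staining as Hotair expression.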